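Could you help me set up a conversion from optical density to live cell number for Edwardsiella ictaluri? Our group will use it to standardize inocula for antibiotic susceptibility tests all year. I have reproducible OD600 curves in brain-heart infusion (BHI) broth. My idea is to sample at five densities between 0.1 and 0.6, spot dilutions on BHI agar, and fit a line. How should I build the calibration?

Change the agar before collecting any points. E. ictaluri can form patches on plain BHI, leaving you with unreadable spots or low counts. An undercount would be built into your conversion, so every later inoculum would be heavier than intended. Catalase brings back isolated colonies, probably by destroying peroxide that single cells cannot handle.

1. Make every calibration plate with bovine liver catalase at 100 U/mL. Divide 100,000 by your lot's U/mg for the milligrams per litre, which gives 50 mg for a 2,000 U/mg powder.
2. Dissolve it fresh, filter-sterilize it, and add it once the autoclaved agar reaches 45–50 °C, since hotter agar inactivates it. Swirl, pour straight away, and refrigerate in the dark.
3. Try one dilution series on supplemented and plain plates. This advice comes from one strain, and the size of the loss is unknown, so you cannot simply apply a correction factor. Equal, well-separated counts would let you drop the enzyme.
4. Check for a roughly tenfold decline at each step. If patches give way abruptly to nothing despite catalase, see whether the enzyme bubbles in hydrogen peroxide, then pour again with active stock.
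5. Sample at least three independent cultures at your five densities. Record blank-corrected OD600 and promptly spot tenfold dilutions on a single batch of plates.
6. Incubate at 30 °C. Look the next day and at 48 hours, then fix a reading time when counts have stopped rising.
7. Count distinct colonies only. Multiply the mean per spot by the dilution factor and divide by the spot volume in mL.
8. Fit CFU/mL against OD600 over the linear range, and verify the prediction with a new culture.

Pure cultures need no selective agar. If you adopt one later, supplement it too and benchmark it against catalase BHI, because plain BHI could share its failure. None of this gives you a reason to change your broth.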